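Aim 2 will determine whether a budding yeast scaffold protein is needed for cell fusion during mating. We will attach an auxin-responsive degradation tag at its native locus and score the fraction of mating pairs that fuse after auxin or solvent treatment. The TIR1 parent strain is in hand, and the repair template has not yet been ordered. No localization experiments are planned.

Most people would reach for a GFP-degron cassette to make screening easy. However, GFP can weaken the scaffold enough that solvent controls already mate like depleted cells, hiding the effect despite complete degradation. We will therefore attach only a linker, a minimal degron and HA, select with a separate drug marker, genotype colonies and confirm loss by immunoblot. Because small tags are not guaranteed harmless, three biological replicates will include the parent under both treatments. We will report 1 − (auxin/solvent) provided tagged solvent controls mate like the parent and auxin leaves the parent unaffected.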